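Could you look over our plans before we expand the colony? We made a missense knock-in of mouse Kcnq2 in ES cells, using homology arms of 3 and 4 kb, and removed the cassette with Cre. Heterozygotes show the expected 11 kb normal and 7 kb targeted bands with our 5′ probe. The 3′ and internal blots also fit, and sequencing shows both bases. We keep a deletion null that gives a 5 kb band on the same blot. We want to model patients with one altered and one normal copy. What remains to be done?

First establish that the targeted chromosome lost its normal sequence. A tandem duplication spanning your restriction sites would add an 11 kb band directly on top of the one you expect, and the trace would still be mixed.

Start with digital PCR on existing carrier and wild-type DNA. Assay an unchanged sequence beside the mutation and an unlinked reference, then compute 2 × (carrier target/reference) ÷ (wild-type target/reference). A value near two supports your model. A value near three means an extra copy.

For an independent check, cross to your null and collect embryos, since loss of this channel is lethal around birth. Clean knock-in/null embryos will show only the 7 and 5 kb bands. Finding 11, 7 and 5 kb together reveals a retained normal copy. Dissect away maternal tissue carefully.

If either result is abnormal, pause the expansion, map the rearrangement by genome sequencing, and test whether the allele makes normal transcript and protein. The frequency of such duplications is uncertain, but either test will answer the question for your line.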